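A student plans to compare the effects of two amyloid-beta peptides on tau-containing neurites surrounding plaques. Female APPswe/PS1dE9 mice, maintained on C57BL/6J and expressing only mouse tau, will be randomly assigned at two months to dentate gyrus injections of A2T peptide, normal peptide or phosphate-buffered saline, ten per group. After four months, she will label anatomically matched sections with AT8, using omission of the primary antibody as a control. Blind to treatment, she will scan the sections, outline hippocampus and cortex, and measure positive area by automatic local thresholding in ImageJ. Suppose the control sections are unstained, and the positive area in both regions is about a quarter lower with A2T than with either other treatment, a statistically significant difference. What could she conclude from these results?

If this result proved misleading, the likeliest blind spot would be something that binds the primary antibody preparation without being neuritic tau. Omitting the primary excludes secondary antibody binding to endogenous mouse IgG, but cannot reveal this. Polyglucosan granules are a candidate, since they occur in C57BL/6 hippocampal astrocytes, pick up many antibody preparations and would pass an automatic threshold.

To produce the result, however, they would have to supply at least a quarter of the positive area and vary with treatment. They accumulate mainly in older mice and should be sparse at six months. They are also concentrated in hippocampus, so they explain a matching cortical reduction poorly. Injection damage is similarly unconvincing, because all groups were injected and the difference extends across both regions. A look at the thresholded images should readily distinguish clusters of small round granules from swollen neurites ringing plaques.

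The other issue is what total area measures. These mice develop phosphorylated mouse tau in dystrophic neurites around plaques, so the signal depends on plaque burden. A quarter less plaque could account for the whole difference. That would leave the reduction real, but affect its explanation.

She could reasonably conclude that A2T treatment lowered AT8-positive phospho-tau burden by about a quarter in hippocampus and cortex relative to both controls, most likely reflecting less plaque-associated neuritic pathology. She should not describe this as fewer tangles, which this model does not typically form, or as a direct action on tau. An amyloid co-stain would show whether there are fewer plaques or less neuritic tau per plaque.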